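Can identical treatment make a comparison unfair? In its standard buffer, the repair enzyme APE1 readily cuts DNA where a base is missing, but barely touches such sites when they carry a peptide. Lower the magnesium and the pH and, for unknown reasons, it slowly cuts those too.

Or take plastic nanobeads in culture medium. Ultrasound that leaves plain beads well dispersed can clump beads bearing amine groups, and nobody knows why. In both cases, a condition that suits one candidate makes another look worse than it is.

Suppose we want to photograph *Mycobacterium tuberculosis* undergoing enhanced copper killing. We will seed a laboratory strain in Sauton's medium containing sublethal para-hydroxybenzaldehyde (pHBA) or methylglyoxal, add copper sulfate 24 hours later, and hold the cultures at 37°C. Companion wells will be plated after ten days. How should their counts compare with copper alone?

The aldehydes are our two kinds of bead, and the 24-hour wait is our sonicator. That gives us grounds for suspicion, but the direction is a fact you have to learn. Counts will fall with pHBA and rise with methylglyoxal, so half our pictures would show protected cultures.

An aldehyde's timing can reverse its effect. Methylglyoxal sensitizes when it arrives with copper, whereas pHBA sensitizes when given a day ahead and appears protective when given simultaneously. Keep the head start for 1.2 mM pHBA, then, and add a fresh, nontoxic dose of methylglyoxal with the copper. Confirm both against time-matched untreated, copper-only and aldehyde-only wells before labeling any image.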